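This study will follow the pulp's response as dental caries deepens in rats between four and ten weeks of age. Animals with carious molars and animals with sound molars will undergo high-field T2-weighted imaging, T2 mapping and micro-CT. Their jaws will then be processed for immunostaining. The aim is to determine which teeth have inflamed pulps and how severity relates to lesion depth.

The primary imaging outcome will be signal distribution. Horn brightness alone will not count as disease, because nearly all sound molars show it. Peak intensity will not grade unexposed lesions, because it does not detectably rise as inflammation spreads.

1. Micro-CT will assign lesions to middle-third dentin, inner-third dentin or pulp exposure. Scans before six weeks will be analyzed separately, since apices may be open.

2. Age-matched sound molars will define normal extent, with some reserved to check that the scoring leaves them negative.

3. Using contiguous slices, readers will score horn-confined brightness as indistinguishable from normal, broader coronal brightness as suspected spreading inflammation, and darkness around an exposure as suspected severe inflammation.

4. Signal loss will be expressed as the local pulp maximum beneath the lesion divided by the same-slice deep masseter maximum. Means will be avoided because included dentin lowers them. T2 maps will verify muscle stability.

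5. Because sensitivity and specificity are unknown, scores will be checked against CD43 and CD68 staining. Early pulpitis will be determined by histology alone.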